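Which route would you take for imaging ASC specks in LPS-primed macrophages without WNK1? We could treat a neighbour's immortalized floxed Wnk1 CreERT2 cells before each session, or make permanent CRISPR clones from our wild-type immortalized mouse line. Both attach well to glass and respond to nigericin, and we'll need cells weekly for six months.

The permanent route asks cells to carry a defect through many generations. If it hurts them, you inherit the ones that avoided it or compensated. That is probably why much-passaged yeast deletion strains can withstand stress that kills fresh knockouts.

Your line's nigericin response means that NLRP3 works, and WNK1 normally holds it back. Nulls probably die by pyroptosis during cloning, so you could spend weeks collecting only wild types and heterozygotes.

Take the Cre route. Stable Wnk1 knockout appears to be selected against unless NLRP3, ASC or caspase-1 is absent, when about a fifth of clones are null, but you want the pathway intact. Keep the growing stock untreated, and titrate 4-hydroxytamoxifen by WNK1 immunoblot. Each week, treat a fresh batch for 48 hours and image promptly beside treated controls.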